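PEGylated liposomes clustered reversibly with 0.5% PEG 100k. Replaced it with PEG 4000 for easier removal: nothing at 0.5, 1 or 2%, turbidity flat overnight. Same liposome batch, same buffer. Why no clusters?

Most likely PEG 4000 is too small to give useful depletion at these concentrations. Its coil radius is about 2.5 nm, against roughly 15 nm for 100k, so it probably partly penetrates the grafted PEG layer, and the remaining attraction is too short-ranged to overcome the steric repulsion. PEG-coated particles can need tens of times more by mass, and you have only gone up fourfold.

For easier removal, try PEG 20k or 35k at 1, 2, 4 and 6%, with 0.5% 100k as a positive control. Dilute below the threshold to redisperse, then remove the polymer by size exclusion or with a 300 kDa ultrafiltration membrane.

If it has to be 4000, the threshold for liposomes is uncertain, so screen 5, 10, 15, 20 and 25% from a 50% stock. Those levels can shrink liposomes osmotically and cause leakage or fusion, so check that the original size returns on dilution and that any cargo is retained.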